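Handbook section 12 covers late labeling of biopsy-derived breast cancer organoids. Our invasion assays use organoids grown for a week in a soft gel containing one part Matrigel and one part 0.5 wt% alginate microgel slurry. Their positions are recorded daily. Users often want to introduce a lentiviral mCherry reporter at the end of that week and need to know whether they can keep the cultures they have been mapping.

A quick judgment based on Matrigel or bulk alginate would wrongly declare these cultures unreachable and sacrifice their positions.

1. Leave the gel intact, because this blend largely lacks pure Matrigel's barrier to lentivirus.
2. Pilot dose and exposure with pure Matrigel, suspension-transduced and vector-free controls, because evidence extends to only one organoid type and reporter.
3. Add vector to the overlying medium, since it can reach organoids from there.
4. After a few days, expect nearly 90% positive organoids. Also count labeled cells within each, because positive organoids may be only partly labeled.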